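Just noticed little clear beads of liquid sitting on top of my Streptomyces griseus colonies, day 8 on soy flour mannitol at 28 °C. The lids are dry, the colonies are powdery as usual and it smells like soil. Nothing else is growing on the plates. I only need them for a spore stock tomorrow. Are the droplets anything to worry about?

No, those droplets are nothing to worry about. Streptomyces commonly release exudate, which beads up because the aerial hyphae and spores are water-repellent. With dry lids, the usual powdery surface and nothing else growing, your plates sound healthy, so go ahead tomorrow. There's no need to blot or dry them, as the exudate will be discarded with the supernatant.

For the stock, I'd do the following:

- Add about 5 mL of sterile water per plate and gently rub the spores loose with a swab or loop, without digging into the agar. If they float as a dry film, 0.01 to 0.05% Tween 80 helps to wet them.
- Transfer to a tube and vortex hard for a minute or so to break up the spore chains.
- Filter through sterile non-absorbent cotton wool in a syringe to remove mycelium and bits of agar.
- Spin at about 2,000 to 3,000 × g for 10 minutes and remove the supernatant promptly, as the pellet can be loose.
- Resuspend in about 1 mL of sterile 20% glycerol and freeze in small aliquots, at −80 °C for the master stock and −20 °C for working tubes.

Before freezing, streak a loopful on soy flour mannitol and another on LB or nutrient agar as your routine viability and purity check. If you'll need consistent inocula later, do a dilution count from a thawed aliquot, so the titre reflects what survived freezing.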